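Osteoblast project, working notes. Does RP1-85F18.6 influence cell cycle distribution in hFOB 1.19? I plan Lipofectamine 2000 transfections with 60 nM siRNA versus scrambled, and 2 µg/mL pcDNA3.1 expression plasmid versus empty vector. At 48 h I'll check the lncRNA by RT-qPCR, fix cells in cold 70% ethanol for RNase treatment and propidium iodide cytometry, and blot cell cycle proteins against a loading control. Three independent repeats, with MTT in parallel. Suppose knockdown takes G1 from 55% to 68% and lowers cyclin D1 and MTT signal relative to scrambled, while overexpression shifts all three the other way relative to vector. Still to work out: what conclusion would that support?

Your first competing explanation is transfection stress, since Lipofectamine and foreign nucleic acid can lower MTT signal and hold cells in G1. Your 60 nM siRNA is roughly 0.8 µg/mL, against 2 µg/mL plasmid, and both are ordinary doses. The two arms may carry different burdens, but each has its own matched control. To explain your result, the targeting siRNA would have to be substantially more stressful than scrambled while the expression plasmid was less stressful than empty vector. That is unlikely. A sequence-specific off-target effect could explain the knockdown alone, but would not explain the opposite response to overexpression.

The timing also fits. Knockdown usually develops within about a day, and cyclin D1 turns over in roughly half an hour, so it can follow promptly. With a doubling time of roughly a day and a half at the permissive temperature near 34 °C, the remaining day allows enough cells to reach G1 to produce a 13-point rise. The fraction outside G1 falls from 45% to 32%, nearly a third, which fits a modest MTT decrease. Running out of space would tend to put the denser cultures into G1, the opposite of your pattern.

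Provided RT-qPCR confirms both manipulations, you could conclude that RP1-85F18.6 influences cell cycle distribution and promotes proliferation in hFOB 1.19, most likely by favouring the G1-to-S transition, with accompanying changes in cyclin D1. Describe the knockdown as G1 accumulation and treat MTT as supporting evidence of viable cell mass. Whether cyclin D1 mediates the effect or simply follows it remains a separate question.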